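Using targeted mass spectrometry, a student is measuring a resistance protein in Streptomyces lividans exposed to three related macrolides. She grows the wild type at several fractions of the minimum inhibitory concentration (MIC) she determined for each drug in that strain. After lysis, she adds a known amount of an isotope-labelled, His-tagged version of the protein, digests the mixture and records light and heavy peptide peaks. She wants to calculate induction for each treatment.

The tagged protein enters the samples after the cells have been broken open.

Question 1. When would a tag complicate an experiment like this?

Answer. It would do so if living cells relied on the tagged protein for resistance. Tagging can weaken protection against one drug while sparing its analogue. One would then compare parent, tagged and knockout MICs for every drug, confirm clear protection, and dose according to the tagged strain.

Question 2. Does she need that comparison?

Answer. She does not. Her cells met the macrolides with their native protein, and each dose came from their own MIC for that drug. The added protein supplies reference peptides, so its ability to confer resistance is irrelevant.

Question 3. How should she calculate induction?

Answer. She should proceed as usual, using peptides common to both forms. Multiplying the light-to-heavy peak area ratio by the moles of standard gives the moles of native protein. She then normalises to total lysate protein, divides by the untreated value, and plots replicate results against dose for each macrolide.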